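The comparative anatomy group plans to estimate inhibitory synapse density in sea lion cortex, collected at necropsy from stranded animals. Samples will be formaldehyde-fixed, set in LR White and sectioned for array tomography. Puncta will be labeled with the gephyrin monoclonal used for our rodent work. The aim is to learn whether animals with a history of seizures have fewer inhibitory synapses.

1. Reserve tissue for an antibody check, because failed labeling resembles synapse loss. PSD-95 clone K28/43 works in surgical human cortex yet fails, for unknown reasons, in autopsy cortex. Whether gephyrin antibodies or sea lion samples behave similarly needs testing.
2. Stain necropsy and proven rodent sections together with our monoclonal, an independent gephyrin antibody and anti-synapsin. This helps separate clone problems from tissue problems.
3. Follow puncta through consecutive 70 nm sections, looking for continuity and neighboring synapsin. Exclude nuclear signal and lipofuscin, since neither is synaptic.
4. If both gephyrin antibodies fail, examine preservation and processing, because blank sections alone cannot establish loss.
5. If only ours fails, screen any siblings, including archived clones, on the necropsy material. Siblings rescue PSD-95 staining in human autopsy cortex, so they are worth trying, though unproven here. Do not choose by blots, which predict array performance poorly.
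6. When a clone, ours included, agrees with the independent antibody at synapses in both tissues, use it for every animal.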